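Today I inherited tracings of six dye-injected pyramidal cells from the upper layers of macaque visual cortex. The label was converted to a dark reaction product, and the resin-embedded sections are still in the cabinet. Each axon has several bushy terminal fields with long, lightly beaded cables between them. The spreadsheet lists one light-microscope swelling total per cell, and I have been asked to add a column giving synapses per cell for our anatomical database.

Copying the totals across would assume that a swelling means the same thing everywhere. I know that fails for superficial pyramidal cells in cat V1. Almost all their cluster boutons are synaptic, but only about half the swellings between clusters are. The others have mitochondria and no vesicles. A raw count registers that cables have fewer beads, yet misses that each bead is less likely to be a synapse.

My first job is therefore to split every tracing into terminal fields and cables and recount. I will log diameters and my inclusion threshold, since admitting more tiny swellings probably changes the conversion.

For each compartment I will use S = N × p, where N is the count and p is the synaptic fraction, and then add the two results. I can pencil in 1 for fields and 0.55 for cables, rerunning the cables at 0.4 and 0.7. If the fields dominate, the cell totals will hardly shift, although the cable estimates will.

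Those are placeholders, though. They rest on little material, the real uncertainty may be wider, and I have both a different species and a different label. I need my own calibration from those resin sections.

I will choose swellings under the light microscope from both compartments in several cells, spanning every size I counted. Each must be followed completely through serial electron microscope sections for vesicles and a postsynaptic density. Swellings without a synapse stay in the denominator, and I will compare cells before pooling. If boutons often make several synapses, I will need mean synapses per swelling as my multiplier.

Finally, the database note should say that the adjustment concerns number alone. It gives me no reason to call cable synapses weaker or to assign them different targets. Any count already limited to verified synaptic boutons will get no discount.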